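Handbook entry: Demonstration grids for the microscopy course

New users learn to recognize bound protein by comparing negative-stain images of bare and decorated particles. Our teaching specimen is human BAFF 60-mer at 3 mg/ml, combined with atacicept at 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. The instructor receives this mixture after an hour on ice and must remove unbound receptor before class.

1. Chill and rewarm a drop to confirm that it clears. The precipitate looks permanently crosslinked, but warmth should release intact, coated particles.
2. Spin at 4°C and save the pellet, because nearly all the complex comes down in the cold. The supernatant is mostly spare receptor.
3. Dissolve the pellet in the same buffer at room temperature to recover the particles.
4. Perform gel filtration entirely at room temperature, taking the early peak, since free receptor elutes later.
5. Leave fractions on the bench until staining, because ice brings the precipitate back.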